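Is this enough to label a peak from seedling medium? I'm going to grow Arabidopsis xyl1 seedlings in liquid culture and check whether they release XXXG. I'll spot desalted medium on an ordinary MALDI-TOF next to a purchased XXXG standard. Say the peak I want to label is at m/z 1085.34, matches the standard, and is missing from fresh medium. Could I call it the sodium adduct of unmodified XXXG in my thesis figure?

Yes, that is the normal assignment, and it is the right one for the peak you describe.

There is a mix-up associated with this mutant, but it concerns a different mass. Extracts of germinating xyl1 seeds contain oxidized XXXG. Its sodium adduct is calculated at 1101.333, and the potassium adduct of unmodified XXXG falls at 1101.312. An ordinary MALDI-TOF can't tell those apart, so someone who automatically reads 1101 as potassium can give the wrong name to an oxidized sugar. That is when negative-mode LC-MS/MS is worth the effort.

Your peak would be at 1085.34. Four hexoses, three pentoses and a sodium ion already account for that mass, leaving no room for another oxygen. The assignment also makes biological sense, because culture medium from xyl1 seedlings can contain unmodified XXXG.

You can proceed in the usual way:

1. Calibrate the instrument over a range that brackets your peak, so that the mass reading is dependable.

2. Spot the culture medium, the fresh medium and the standard with the same matrix, and acquire them with the same settings. This makes the three spectra comparable.

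3. Pick the monoisotopic peak and compare it with the calculated value of 1085.338. A reading of 1085.34 agrees to the precision you have given.

4. Show the standard and the blank alongside the sample. They let a reader see that the mass matches and that the signal isn't an ingredient of the medium.

5. Explain in the legend that the assignment rests on the mass expected for Hex₄Pent₃ and agreement with the standard, as you would for any MALDI profile.

You don't need an excess-sodium spot or an oxidation control to make this assignment. Label the peak "XXXG, [M+Na]⁺" and use it in your figure.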